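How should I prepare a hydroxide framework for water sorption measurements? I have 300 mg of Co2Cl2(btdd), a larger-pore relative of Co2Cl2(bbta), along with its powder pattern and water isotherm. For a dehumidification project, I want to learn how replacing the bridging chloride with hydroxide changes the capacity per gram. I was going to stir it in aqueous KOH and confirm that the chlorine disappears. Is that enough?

Best answer: Chlorine can disappear even while KOH turns some framework into Co(OH)2, whose dead weight lowers capacity. For Co2Cl2(bbta), use three room-temperature soaks in fresh 1 M aqueous ammonia, each lasting 24 hours at 1 mL per mg. Hydroxide stays dilute but is continually replenished, and each change removes chloride.

Try this on 20 mg of your analogue first, because ammonia can itself extract metals. Reports on the KOH problem are mixed, so check your own solid by elemental analysis and look for Co(OH)2 reflections near 19°, 32.5° and 38° 2θ (Cu Kα).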